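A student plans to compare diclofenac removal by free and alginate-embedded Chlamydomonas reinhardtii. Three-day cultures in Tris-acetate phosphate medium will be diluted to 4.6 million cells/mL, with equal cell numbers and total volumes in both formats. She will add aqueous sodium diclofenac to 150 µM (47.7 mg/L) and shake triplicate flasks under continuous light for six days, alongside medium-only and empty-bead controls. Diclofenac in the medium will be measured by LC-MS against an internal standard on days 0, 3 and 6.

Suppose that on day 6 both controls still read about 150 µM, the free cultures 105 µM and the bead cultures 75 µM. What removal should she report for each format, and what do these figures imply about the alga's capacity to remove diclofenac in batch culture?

The straightforward reading is 30% removal by free cells (45 µM, or about 14 mg/L) and 50% by embedded cells (75 µM, or about 24 mg/L). The unchanged controls exclude appreciable photolysis in the medium or binding to alginate, so the losses depend on the algae.

These figures could understate capacity if 150 µM diclofenac stunted the cultures enough to leave far less working biomass. However, diclofenac is only moderately toxic to green algae, and at the medium's near-neutral pH it is almost entirely ionised, which limits entry into cells. The cultures also start dense, within roughly two doublings of their usual plateau. Somewhat slower growth would delay that plateau a little, with little effect on the biomass available over six days. Both formats also receive the same dose.

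The straightforward reading holds. She should report 30% and 50%, with the spread of her triplicates. The alga has a real but partial capacity to remove diclofenac under these batch conditions, and embedded cultures remove about 1.7 times as much.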